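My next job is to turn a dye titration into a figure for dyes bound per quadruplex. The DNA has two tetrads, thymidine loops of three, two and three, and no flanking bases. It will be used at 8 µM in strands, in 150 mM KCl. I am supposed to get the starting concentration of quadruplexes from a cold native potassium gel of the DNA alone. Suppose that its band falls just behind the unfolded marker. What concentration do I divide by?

A hasty dimer call would turn 8 µM of strands into 4 µM of quadruplexes, doubling my dyes per quadruplex if the DNA is really monomeric. This particular DNA is mostly monomeric when dilute, even though it runs beside multimers. It folds as an anticlockwise chair, which probably explains the lag, although strands could be associating in the gel. What I need is its state in the titration buffer.

I'll start with heating and cooling curves at 8 µM in 150 mM KCl, at 295 nm and 0.2°C per minute. Hysteresis would warn me of multimers. Then I'll look for the monomer's imino NMR signature: several peaks above 12.0 ppm, with immediate loss in D2O. Multimers sit mostly below 11.7 ppm and keep several signals overnight.

I mustn't carry a multimer fraction measured at 400 µM into my calculation. Separate tenfold reductions in DNA and potassium will identify monomer peaks by their growing share. If those results and the dilute melt support a monomer, I'll divide by 8 µM.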